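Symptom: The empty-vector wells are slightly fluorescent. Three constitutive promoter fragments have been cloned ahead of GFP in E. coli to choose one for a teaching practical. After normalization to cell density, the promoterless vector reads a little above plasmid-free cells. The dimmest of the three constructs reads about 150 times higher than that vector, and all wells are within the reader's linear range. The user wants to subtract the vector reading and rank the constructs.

Action: Subtract the empty-vector mean and rank them as planned. That subtraction becomes unreliable when a construct reads within a few-fold of the vector, because an insert can lower the background enough to conceal its own weak promoter. Such cases need a baseline made from the same fragment with its −10 elements disabled by point mutations. Here, the entire vector signal is less than one percent of the dimmest construct's, so a background shift of that order would not affect your choice. No additional control is needed.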